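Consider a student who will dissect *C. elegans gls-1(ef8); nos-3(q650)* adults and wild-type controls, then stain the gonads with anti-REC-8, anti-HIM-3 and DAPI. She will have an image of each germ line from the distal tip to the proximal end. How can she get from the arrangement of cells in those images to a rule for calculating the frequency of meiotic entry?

Germ cells proliferate near the distal tip and move proximally as they develop, so position along the gonad stands in for progress.

Proliferating cells have strong nucleoplasmic REC-8. When cells enter meiosis, that signal falls, the chromatin gathers into a crescent, and HIM-3 appears on chromosome axes. Entry therefore produces a boundary in all three channels. A germ line that never enters has no such boundary.

This reasoning requires HIM-3 staining to accompany entry. That link fails in *gld-1(q485) gls-1(ef8)*, which enters meiosis without detectable HIM-3. The student's strain is *gls-1; nos-3*, where the stain works as it does in wild type, so the ordinary rule holds without another marker.

Let E be the number of germ lines with a region of reduced nucleoplasmic REC-8, crescents and HIM-3. Let B be the number with persistent REC-8 throughout and neither meiotic morphology nor HIM-3. Then:

Entry frequency = E / (E + B).

She should stain as planned and calculate this fraction for each genotype.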